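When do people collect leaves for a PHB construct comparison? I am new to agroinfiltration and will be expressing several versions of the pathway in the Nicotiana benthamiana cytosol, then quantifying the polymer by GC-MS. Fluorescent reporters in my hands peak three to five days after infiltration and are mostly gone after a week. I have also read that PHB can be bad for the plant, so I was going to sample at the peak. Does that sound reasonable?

Plan on thirteen days, with two rounds of infiltration. Your reporter tells you when protein is abundant, but the polymer takes much longer to reach a measurable amount. If you sample at the peak, good and bad constructs may all look dead. Possible toxicity is a reason to inspect the leaves and record their condition when you collect them.

Draw around each infiltrated area on day 0, allowing about ten biological replicates per construct plus controls without the pathway. On day 5, go back into every outlined area with a freshly cultured batch of whatever it first received. On day 13, freeze weighed pieces of around 100 mg. Trust the ranking only if your reference gives a quantifiable signal above the controls. Do not be put off if immunoblots show nothing by then, as PHB can outlast the enzymes that made it.

The evidence for these exact days is limited, so run a small time course before trimming anything. This advice concerns cytosolic PHB, and plastid-targeted pathways or other products may not need the wait.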